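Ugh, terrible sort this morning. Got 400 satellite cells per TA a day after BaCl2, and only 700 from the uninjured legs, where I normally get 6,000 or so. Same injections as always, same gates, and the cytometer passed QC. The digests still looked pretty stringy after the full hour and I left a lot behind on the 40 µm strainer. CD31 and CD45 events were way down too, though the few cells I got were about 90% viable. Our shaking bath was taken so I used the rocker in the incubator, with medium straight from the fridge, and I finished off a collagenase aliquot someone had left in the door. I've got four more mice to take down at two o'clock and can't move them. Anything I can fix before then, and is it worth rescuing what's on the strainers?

This looks like underdigestion, and you can fix it by two. Stringy tissue, good viability and losses across all populations, even in uninjured legs, suggest the cells ended up on the strainer.

The likeliest culprit is the collagenase, given its unknown age and storage. Make it fresh from powder at your usual units per mL, along with fresh dispase if you use it. Next is temperature, since cold medium warms slowly in air and can lose much of the hour. Prewarm it to 37 °C in water. A rocker also mixes too gently, so book the shaking bath, or use a bacterial shaker at 37 °C and 150 to 200 rpm with the tubes tilted. A plain water bath with a good swirl every five to ten minutes also works.

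Yes, try the strainers now, provided the tissue is still moist. Rinse it into warm, fresh enzyme, shake for 20 to 30 minutes, triturate and refilter. If it breaks up and releases plenty of cells, you have confirmed the diagnosis and tested the new enzyme. Those cells will do for staining controls or possibly culture, but keep them out of yield, activation and expression comparisons. If it stays stringy, borrow a collagenase lot that is working for someone else.

This afternoon, mince to a fine paste and judge the digest by eye. It should be a cloudy slurry that pipettes easily, apart from bits of tendon. If it is still stringy at an hour, give all samples another 15 to 30 minutes. Pass it about ten times through a 20 gauge needle, dilute in cold wash medium and rinse the strainer well. Keep whatever is retained on ice until you have seen the counts.

Run an uninjured leg first to check you are back near 6,000. The injured legs may still yield less, which is common a day after BaCl2. Record this morning as a failed digest and analyse it separately.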